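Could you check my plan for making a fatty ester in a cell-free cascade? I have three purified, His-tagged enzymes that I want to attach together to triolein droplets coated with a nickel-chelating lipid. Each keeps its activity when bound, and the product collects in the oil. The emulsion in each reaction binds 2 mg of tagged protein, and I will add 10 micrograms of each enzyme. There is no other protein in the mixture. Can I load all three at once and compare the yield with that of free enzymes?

Yes, load them together. Putting several enzymes on droplets can backfire when surface is scarce, as it appears to be inside yeast. Each added protein may then displace the one that benefits most from being there, which is the reason to screen single anchors first in cells. Even there, labs differ on whether yield suffers, and it has to be checked against the best single fusion.

Your enzymes total 30 micrograms against a capacity of 2 mg. They will use 1.5% of it, with no other protein competing for the rest. You also know that attachment leaves each one active, so a round of single placements is unnecessary.

Mix the enzymes, add the emulsion, and let them bind. Float the droplets from one aliquot and run a gel to confirm loading. For the free-enzyme control, use the same amounts of protein and oil, with droplets that lack the chelating lipid. Start independent replicate reactions with substrate, extract whole reactions at several times, and compare initial rates and final ester yields.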